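An endotoxin test responds to lipopolysaccharide, a molecule on the surface of many bacteria. Mycoplasmas have none, so medium from cultured intestinal worms can pass the test while carrying these bacteria. Any detector that depends on one molecular feature can overlook members of a group that are built differently.

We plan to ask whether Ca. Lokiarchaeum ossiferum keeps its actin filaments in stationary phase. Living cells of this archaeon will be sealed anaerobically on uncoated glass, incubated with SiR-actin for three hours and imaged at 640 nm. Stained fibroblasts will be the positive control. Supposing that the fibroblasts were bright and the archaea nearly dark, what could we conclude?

The control tests the detector on a distant relative of the target, which leaves open whether the target itself is recognised.

| Part | Worm culture | Archaeal culture |
|---|---|---|
| Detector | Endotoxin test | SiR-actin |
| Form detected | Bacteria with lipopolysaccharide | Mammalian actin |
| Form missed | Mycoplasma | Lokiarchaeal actin |
| False conclusion | No bacteria are present | The filaments are gone |

Darkness would therefore say nothing about stationary phase. The explanation is less certain than for mycoplasma: the divergent actin probably binds the probe poorly, but uptake could also matter.

Performance in eukaryotes does not predict staining in Lokiarchaeum. SiR-actin and FastAct_X barely label it, whereas the original FastAct shows cell bodies and protrusions. Use SPY650-FastAct at 1:1,000 for at least three hours, on both late exponential and stationary cultures. It appears to halve protrusion growth speed, so locate actin with the stain and take any rates from unstained cells.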